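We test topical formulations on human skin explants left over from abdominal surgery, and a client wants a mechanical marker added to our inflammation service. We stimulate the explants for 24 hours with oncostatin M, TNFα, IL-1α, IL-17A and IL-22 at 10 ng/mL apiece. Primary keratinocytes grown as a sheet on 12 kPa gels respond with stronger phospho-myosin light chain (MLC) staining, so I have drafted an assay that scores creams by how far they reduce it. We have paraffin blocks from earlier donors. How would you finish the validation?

Determine which way the marker moves in freshly stimulated explants before scoring any cream, and take a decrease as your working prediction. Your cocktail can suppress MLC phosphorylation in multilayered epidermis although it boosts it in a single layer at tissue-like stiffness. The draft assay could therefore reward a product for deepening the inflammatory change. The evidence comes mainly from reconstructed tissue made with one immortalized line, so explants need their own test.

Start with paired treated and untreated punches from each donor, fixed promptly and identically. Use the archived blocks only to judge patterns, because handling alters phosphoprotein preservation.

Next, locate both forms in the untreated punches. Phospho-Ser19 should be strongest in basal cytoplasm, and phospho-Thr18/Ser19 should trace spinous and granular cell borders. Inflammation weakens junctions and impairs differentiation, which may explain why those borders fragment and fade.

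Outline the epidermis, subtract background from its mean intensity, and divide each treated value by that donor's control. Follow with a layer-by-layer reading and an assessment of border continuity. Base replicate numbers on the effect and variation across pilot donors.

Confirm that the cytokines worked by measuring CCL20 or IL-36γ induction in the explants and checking for the usual phospho-MLC rise in your gel cultures.

Stain neighboring sections for E-cadherin, β-catenin and keratin 10, adding a 48-hour harvest to capture junctional protein loss that RNA assays may miss. Calculate YAP as background-corrected nuclear intensity over that of adjacent cytoplasm. Disrupted junctions and nuclear YAP are shared by monolayers and tissue, so they cannot tell you the direction of myosin phosphorylation.

Finally, score creams by movement toward unstimulated skin, keeping each marker separate and including cream-only controls. KD025 at 20 μM is a candidate reference, since it can preserve junctions without clearly changing diphosphorylated MLC, though it may act beyond ROCK2. Tell the client that the assay reports phosphorylation and does not measure force.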